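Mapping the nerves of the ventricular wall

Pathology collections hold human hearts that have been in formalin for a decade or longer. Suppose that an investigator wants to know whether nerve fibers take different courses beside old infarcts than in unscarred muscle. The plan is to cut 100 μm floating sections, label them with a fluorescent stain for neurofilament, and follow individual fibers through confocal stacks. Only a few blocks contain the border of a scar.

A fiber can be traced only as far as it is labeled. In human brain kept in fixative for years, some antibodies give a dim or shallow stain after a single 72-hour incubation, and further rounds of fresh primary improve it without antigen retrieval or clearing. Rejecting a specimen after one attempt can therefore waste good material. Whether heart responds in the same way has to be tested, so begin with an expendable block.

1. Cut three consecutive sections from a region expected to contain nerves. Assign one to a single primary round, one to three rounds, and one to a control without primary.

2. Place them in PBS under a 30-watt ultraviolet lamp for 18–24 hours. In brain, this treatment reduces autofluorescence.

3. Dilute the antibody as usual in PBS containing 0.3% Triton X-100 and 2% horse serum. Incubate for 72 hours at 4 °C, leaving the control in buffer alone.

4. Move the three-round section into newly prepared antibody at the same dilution for another 72 hours, and then do so once more. This is the essential step, and it comes before any secondary is applied. Stagger the starts so that all sections finish together.

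5. Wash, apply secondary for two rounds of 2 hours, wash again and mount. In brain, three primary and two secondary rounds label to depths of up to 100 μm, although a shorter schedule might serve equally well.

6. Image each section at its surface and halfway through, without changing the confocal settings. Look for fibers that are distinct from the surrounding muscle and absent from the control. A general rise in brightness does not count as improvement.

The two added rounds cost six days and two doses of antibody. If they make the fibers clearer, adopt them for the scar-border blocks. If labeling stays poor, keep those blocks in reserve and test antigen retrieval or a different antibody on the spare tissue.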